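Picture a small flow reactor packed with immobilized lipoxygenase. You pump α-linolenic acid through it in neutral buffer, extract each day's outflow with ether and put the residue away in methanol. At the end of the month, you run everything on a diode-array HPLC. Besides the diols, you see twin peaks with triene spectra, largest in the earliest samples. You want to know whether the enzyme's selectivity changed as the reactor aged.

Before you blame the reactor, ask which samples have spent longest in the vial. We all learn that leukotriene A4 disappears from buffer in seconds, and we expect its relatives to do likewise. Yet some of the 15,16-epoxytriene from α-linolenic acid apparently survives thirty minutes near neutrality, and an ether extraction too. Put it in methanol and you have started a slow trapping experiment without meaning to. Out come two 9-methoxy-16-hydroxy compounds, one to one, and your oldest samples have had the most time to make them.

How would you find out? Collect fresh outflow, extract it with as little acid as possible, dry it without heating and run some that day. Divide the rest between methanol and dry acetonitrile, under argon at minus eighty. If the twins grow only in methanol, epoxide came through your extraction. Confirm them by mass, 324 against 310 for the diols, because their UV spectra look alike. Then add them to the hydrolysis diols before comparing days.

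Keep that first run as your reference. This behavior is inferred from just one enzyme system, and acetonitrile storage remains an untested precaution.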